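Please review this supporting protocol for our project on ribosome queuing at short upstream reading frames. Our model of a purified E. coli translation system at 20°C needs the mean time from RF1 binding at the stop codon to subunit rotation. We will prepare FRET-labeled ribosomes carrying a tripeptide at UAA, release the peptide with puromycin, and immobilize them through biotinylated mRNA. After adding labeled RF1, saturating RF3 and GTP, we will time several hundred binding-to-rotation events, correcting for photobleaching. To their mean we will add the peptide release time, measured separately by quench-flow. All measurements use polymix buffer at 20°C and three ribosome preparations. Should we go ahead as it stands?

We need the interval that starts when RF1 binds a ribosome still carrying its peptide. Once we add puromycin, the peptide leaves and the P-site tRNA is deacylated, so the ribosome can rotate spontaneously before RF1 arrives. RF3 with GTP can also engage it and promote rotation. Labeled RF1 therefore meets a fluctuating population, and we time how long it takes to bind productively, hold the subunits nonrotated and then yield to RF3.

In the system we are modeling, RF1 meets a nonrotated ribosome, opens into the peptidyl transferase center and catalyzes hydrolysis, after which the peptide leaves and the subunits rotate. Adding our two times works only if RF1 binding to a puromycin-treated ribosome immediately recreates the state just after hydrolysis. Nothing in the protocol establishes that.

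Does quench-flow supply the missing piece? The quench frees any cleaved peptide, so it reports bond cleavage. Any subsequent wait for peptide departure or rearrangement of RF1 after catalysis could be absent from both measurements. Meanwhile, codon recognition and RF1 opening may be counted in both. We have no reason to expect these errors to cancel, and a wrong dwell time at the stop codon feeds directly into the predicted queue.

Matching buffer and temperature removes one source of disagreement, and the photobleaching correction addresses the loss of long events. Tethering through the mRNA is unlikely to matter much. But several hundred events from three preparations would only give us a precise mean for the substitute reaction.

We should change the protocol, because the sum risks a systematic error of unknown size and our reagents already allow the direct measurement. We omit puromycin, immobilize ribosomes with the tripeptide intact, deliver RF1, RF3 and GTP while recording, and time first binding to rotation without adding the quench-flow value. As the one precaution, we exclude ribosomes already rotating before delivery, since they have probably lost their peptide.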